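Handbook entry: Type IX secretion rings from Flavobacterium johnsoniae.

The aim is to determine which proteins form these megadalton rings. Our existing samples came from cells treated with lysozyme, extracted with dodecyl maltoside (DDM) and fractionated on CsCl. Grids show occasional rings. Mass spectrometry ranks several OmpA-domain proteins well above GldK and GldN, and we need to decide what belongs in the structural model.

A hasty model would count the abundant proteins as subunits. They are more likely passengers on wall fragments that escaped digestion in intact cells. Prepare fresh material before assigning them.

1. Lyse on ice for 45 minutes with 1% DDM, nuclease and protease inhibitors in magnesium-containing buffer, to expose the wall.
2. Remove debris at 10,000 × g, then concentrate large particles at 140,000 × g for 40 minutes.
3. Resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Hold at 37 °C for 15 minutes. This step matters most, because the enzyme can now reach the peptidoglycan.
4. Sediment again and keep the pellet, leaving released proteins behind.
5. Band in 30% (w/v) CsCl with DDM at 215,000 × g for 17 hours. Dilute and pellet each fraction to remove CsCl.
6. Identify bands by mass spectrometry, since sizes can coincide, and examine a subunit deletion mutant to exclude unrelated rings.

The benefit has only qualitative support, so run the old order alongside once.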